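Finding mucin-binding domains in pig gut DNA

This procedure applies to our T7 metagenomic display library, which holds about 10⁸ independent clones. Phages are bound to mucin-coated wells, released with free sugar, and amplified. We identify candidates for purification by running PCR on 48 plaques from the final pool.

1. Schedule eight rounds, because net enrichment may be only 10- to 15-fold each. Three would leave a unique clone too scarce to pick.
2. Check the schedule with rounds = log(target odds / starting odds) / log(enrichment), taking odds as fraction/(1−fraction). Climbing from 10⁻⁸ to 10% requires six or seven.
3. Track a known binder diluted into insertless phage by plaque PCR, since the assumed rate is thinly supported.
4. Carry on through early rounds without repeats, as these are expected. Sequence inserts once their sizes recur.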